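A small supply of truncated DNMT1, the enzyme that maintains DNA methylation, can keep a reporter gene methylated and silent. Yet drugs against histone-modifying enzymes then switch it on with methylation untouched, probably because the shortened enzyme also recruits other repressors poorly. Such drugs can pass for demethylating agents.

What I take from this reading is that weakening one job can weaken a second, unnoticed until a drug exposes it. Now to my own problem.

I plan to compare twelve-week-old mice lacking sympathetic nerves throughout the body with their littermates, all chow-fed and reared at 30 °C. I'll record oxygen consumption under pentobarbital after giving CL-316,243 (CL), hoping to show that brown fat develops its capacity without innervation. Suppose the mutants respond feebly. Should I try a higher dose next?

My alteration is also broader than my question, and whatever else it disables will be charged to the function I meant to remove. As DNMT1 has a second job, these nerves also serve the heart and lungs, which must deliver oxygen to stimulated fat. My exposing drug is pentobarbital, which depresses both organs, and the mutants probably can't compensate. Normal fat could look badly underdeveloped, and more CL wouldn't address that.

Unlike the screeners, I can simply drop the troublesome drug. Since anesthesia can produce a large deficit in these mice despite normal brown fat, I'll measure them awake. Each gets 90 minutes alone at 33 °C, then saline to gauge the handling response. Once it settles, I'll inject CL at 1 mg/kg subcutaneously and record for three hours. If a gap remains, I'll measure CL-stimulated respiration in freshly digested brown fat before blaming the tissue.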